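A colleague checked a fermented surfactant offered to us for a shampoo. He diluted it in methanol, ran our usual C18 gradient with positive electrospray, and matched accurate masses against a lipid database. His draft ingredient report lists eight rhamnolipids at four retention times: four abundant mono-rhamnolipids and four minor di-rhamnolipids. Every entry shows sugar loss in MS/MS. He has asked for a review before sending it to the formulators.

Eight compounds at only four retention times is the detail that needs explaining. On C18, a di-rhamnolipid normally runs ahead of the mono-rhamnolipid with the same chains. A weak one sitting exactly beneath its partner may have formed in the source, where released rhamnose apparently attaches to intact molecules. Such an ion would pass both his mass match and his MS/MS check, so the list may be twice its proper length. Keeping the heavier entries as parents could leave it entirely wrong.

I recommend these revisions.

1. Superimpose the traces for each same-chain pair separated by 146.0579 Da, such as the sodium adducts at m/z 555.3504 and 701.4083. Retain both only where each forms its own peak.

2. Merge pairs with matching apex and shape. Where the lighter ion dominates and the heavier appears nowhere else, provisionally keep the mono-rhamnolipid. Look for the same behavior in all four pairs and under a second separation.

3. Establish the direction, because true di-rhamnolipids can fragment. Confirm that mono and di standards separate, match their retention to the sample, and look for the heavy ion in pure mono standard at comparable strength. HSQC of a purified peak is an alternative. A single anomeric correlation near 4.6–4.8 and 99–100 ppm indicates one rhamnose, although traces can escape NMR.

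4. Use dilution only as support. It should suppress a two-molecule product disproportionately. A lower cone voltage settles nothing, as it may preserve either kind of heavy ion.

5. Derive the chains from the retained compounds. A 170.131 Da loss marks a terminal saturated C10, leaving the other chain by subtraction.

6. Label entries putative unless backed by a standard or NMR, and record their coeluting partners as probable source artifacts.

The addition mechanism is inferred and its frequency across instruments is unknown, so I would hold the report until the pure standard has been run.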